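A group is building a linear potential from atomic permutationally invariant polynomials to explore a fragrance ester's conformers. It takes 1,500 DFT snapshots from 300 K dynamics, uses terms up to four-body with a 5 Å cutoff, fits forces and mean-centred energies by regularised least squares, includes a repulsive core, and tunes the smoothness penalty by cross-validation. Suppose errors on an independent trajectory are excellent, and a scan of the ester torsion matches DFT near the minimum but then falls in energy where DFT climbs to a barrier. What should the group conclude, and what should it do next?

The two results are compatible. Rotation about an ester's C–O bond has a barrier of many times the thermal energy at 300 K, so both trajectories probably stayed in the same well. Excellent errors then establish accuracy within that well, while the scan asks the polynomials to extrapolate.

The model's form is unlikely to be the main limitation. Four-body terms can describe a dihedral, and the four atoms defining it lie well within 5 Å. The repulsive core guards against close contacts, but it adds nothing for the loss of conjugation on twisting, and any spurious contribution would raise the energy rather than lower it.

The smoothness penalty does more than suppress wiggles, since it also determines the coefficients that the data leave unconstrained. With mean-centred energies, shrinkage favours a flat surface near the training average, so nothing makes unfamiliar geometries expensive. Would a physical zero of energy give the fit a better default? Body-ordered interactions disappear as atoms separate, so the present model makes free atoms as stable as the ester. Referencing isolated atoms would instead force it to build a well several electronvolts deep per atom. Argument alone cannot show that this helps an intact torsion. Numerical experiment indicates that it can restore a barrier where mean-centred fits turn downward, although the support is limited and the height may be overestimated.

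The group should therefore treat centring as a probable contributor and refit before searching for conformers. It needs each element's isolated-atom energy, in its ground spin state at the same DFT level, as a fixed one-body term with no further offset. Repeating the failed scan with the training data unchanged will show whether the reference mattered. Cross-validation may slightly favour the old fit, which is no reason to keep it. Fresh scans must then match DFT, with torsional snapshots added where they do not.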